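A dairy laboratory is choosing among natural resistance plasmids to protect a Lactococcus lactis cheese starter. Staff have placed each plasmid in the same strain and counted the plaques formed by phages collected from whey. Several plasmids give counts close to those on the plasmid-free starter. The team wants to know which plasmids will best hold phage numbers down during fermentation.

Suppose each infection produces b successful progeny, and a plasmid reduces this to fb. While fb remains comfortably above one, each founding phage can still make a plaque. The plating ratio then stays near one, however often it is measured.

With ample hosts in liquid, n cycles give a fold replication of R = b^n without the plasmid and R = (fb)^n with it. Therefore log10(control R / plasmid R) = n × log10(1/f). Quartering the yield for three cycles gives a 64-fold difference that plaque counts could miss.

So measure R for every plasmid and phage before choosing. To allow several cycles, infect matched, equally fast-growing cultures at 0.001 to 0.01 phage per cell. The formula fails once hosts run out, so sample after hundredfold control amplification but before the plateau. Remove the cells, titer on the plasmid-free starter, and divide by the titer of identically dosed sterile medium. Rank within each phage using at least three biological replicates.

The experimental support comes from one defense family in enteric bacteria, so compare both assays in Lactococcus.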